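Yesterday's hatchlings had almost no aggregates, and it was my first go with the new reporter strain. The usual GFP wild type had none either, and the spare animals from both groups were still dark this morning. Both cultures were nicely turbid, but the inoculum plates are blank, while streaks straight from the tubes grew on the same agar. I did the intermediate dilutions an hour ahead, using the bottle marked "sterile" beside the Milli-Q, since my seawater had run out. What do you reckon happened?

My bet is that the "sterile" bottle held pure water, and the bacteria died of osmotic shock in your intermediate dilutions. Assuming this is Vibrio fischeri, an hour without salt could easily wipe out the inoculum. The streaks show that the cultures were alive and the agar was fine, while the wild type failing too points away from your new reporter. Blank plates and dark animals both fit a dose with almost no live cells.

For the next attempt:

- Make fresh 0.22 µm filtered seawater, check that it reads about 32 to 35 ppt, and use it for every dilution. If you run out again, filter some clean seawater from your aquarium supply.
- Grow fresh cultures and dilute them just before use, ideally within 15 minutes.
- Use your usual dose for imaging aggregates, and plate the water the animals actually sit in, diluted to give 30 to 300 colonies.
- Use new hatchlings, with the GFP wild type and an uninoculated group alongside. Yesterday's spares could serve for a rough colonization check, but their age and prior exposure make them poor material for comparing aggregates.

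The quickest check is a drop from that bottle on the refractometer, where pure water will read zero. For direct proof, dilute one culture in both the suspect water and seawater, wait an hour and plate both. Colonies from only the seawater dilution would settle it.

If the bottle turns out to be salty but still kills, suspect detergent or bleach residue and switch to fresh seawater in new plasticware. If both dilutions grow, recheck yesterday's dilution arithmetic, then test the hatchling water and bowls the same way.

I wouldn't count yesterday's run for or against the reporter. Before spending more hatchlings, put a little of its streak under the microscope to check any constitutive label, and keep a few animals from the repeat overnight to confirm that they light up.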